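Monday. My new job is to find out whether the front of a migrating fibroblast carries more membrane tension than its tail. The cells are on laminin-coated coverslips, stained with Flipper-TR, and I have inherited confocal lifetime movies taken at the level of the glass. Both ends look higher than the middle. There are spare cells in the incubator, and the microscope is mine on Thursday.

Two high ends need not mean two tense ends. Membrane adhering to glass reads about 0.25 ns shorter than free membrane, and the slice picks up free membrane wherever the surface turns upward. I should therefore expect a 1–2 µm rim all round, tail included. Subtracting the middle from each end would credit that rim to actin. What I need to look for is a long decline behind it.

I can start today by splitting the outlines into advancing sectors (above +0.2 µm/min), retracting sectors (below −0.2 µm/min) and quiet ones. I will bin lifetime inward to at least 10 µm where there is room, since 5 µm would leave me partway down the gradient. Until I have controls, my slope fits will skip the first 2 µm.

On Thursday I will take fresh bottom-plane movies, add a plane about 3 µm up and segment the upper plasma membrane to get my own top-bottom difference. Then comes the essential part, which is repeating this in 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Wherever the arrested profile goes flat marks the end of my rim.

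Next I will calculate Δτ(d) = τ_untreated(d) − τ_arrested(d) for every bin. The shapes must match, so I will use micropatterns if I can. The subtraction is less certain for freely moving cells, and I will check it against the fits that skip the rim.

Beyond the rim, I will compare both slopes and absolute lifetimes. If protrusion raises tension, the front should fall roughly linearly and the tail should sit on a low plateau, perhaps 0.15–0.3 ns lower on average. Slow fibroblasts may give less.

Arrest ought to erase the long slope but leave the rim and the top-bottom difference, and 85 µM CK-666 ought to reduce both lifetime and gradient. Lipid composition matters too, so without a calibration for these cells my answer stays in nanoseconds.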